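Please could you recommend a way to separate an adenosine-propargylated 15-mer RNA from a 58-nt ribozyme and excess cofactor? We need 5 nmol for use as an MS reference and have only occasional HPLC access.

I'd use denaturing PAGE, which separates all three easily. Start with about 10 nmol of product to allow for losses. Ethanol-precipitate, run on a 20% urea gel, and locate the band by brief UV shadowing.

Crush and soak overnight at 4 °C in 0.3 M ammonium acetate, desalt on a C18 cartridge, elute with 50% acetonitrile and lyophilise. This recovers short RNA well and limits sodium adducts. If the propargyl is on N1, keep the gel cool and skip heating, to avoid rearrangement to N6. If it's on N3, expect +28 Da after the gel instead of +38, probably because the ring opens and loses a formyl group, leaving the alkyne intact. Check the mass before and after purification.

The gel may not resolve unreacted 15-mer. That's usually fine for a mass reference, but if you need pure product, use your HPLC slot for a final C18 run with a shallow acetonitrile gradient in 0.1 M TEAA.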